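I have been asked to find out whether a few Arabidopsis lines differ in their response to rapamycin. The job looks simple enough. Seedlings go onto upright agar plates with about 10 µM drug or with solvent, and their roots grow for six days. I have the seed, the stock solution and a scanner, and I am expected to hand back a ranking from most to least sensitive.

What would a final length tell me? Rapamycin may stop inhibiting after a day or two, perhaps by coming out of solution, so I could be ranking mostly recovered growth. That behaviour is thinly documented, and I need to see whether my plates show it.

I'll dot each tip at transfer and daily afterwards. Then I'll divide each day's mean treated gain by that line's mean solvent gain on the same day. Ratios drifting up to 1 mean recovery. I'll rank all the lines over the same days, before that happens.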